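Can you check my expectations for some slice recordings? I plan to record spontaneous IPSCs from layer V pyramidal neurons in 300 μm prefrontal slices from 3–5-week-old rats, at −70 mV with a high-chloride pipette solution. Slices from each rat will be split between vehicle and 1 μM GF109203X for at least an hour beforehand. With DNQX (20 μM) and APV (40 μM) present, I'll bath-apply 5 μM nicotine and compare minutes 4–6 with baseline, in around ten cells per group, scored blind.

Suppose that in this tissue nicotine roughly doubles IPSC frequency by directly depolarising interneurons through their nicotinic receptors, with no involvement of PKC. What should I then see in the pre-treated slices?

Nicotine depolarises the interneurons, they fire more, and the extra GABA release appears as inward currents at −70 mV with high internal chloride. DNQX and APV leave this pathway intact, and by assumption PKC has no part in it.

One way the inhibitor could still interfere is by acting directly on nicotinic receptors or interneuron excitability, since bisindolylmaleimides have off-target effects on ion channels. Erasing the response would require substantial block, however, and 1 μM is a conventional, modest concentration for slices, so this is unlikely to dominate. PKC inhibition could also shift basal release or GABA-A receptor function. That would distort the comparison only if many events fell below detection threshold, and normalising each cell to its own baseline handles smaller shifts.

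The pre-treated slices should therefore show roughly the same doubling of IPSC frequency at minutes 4–6 as the vehicle slices, with no appreciable interaction between pre-treatment and nicotine. Mean amplitude may rise somewhat in both groups as spike-driven events become more common. The expected reading is that the nicotine response does not require GF109203X-sensitive PKC activity.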